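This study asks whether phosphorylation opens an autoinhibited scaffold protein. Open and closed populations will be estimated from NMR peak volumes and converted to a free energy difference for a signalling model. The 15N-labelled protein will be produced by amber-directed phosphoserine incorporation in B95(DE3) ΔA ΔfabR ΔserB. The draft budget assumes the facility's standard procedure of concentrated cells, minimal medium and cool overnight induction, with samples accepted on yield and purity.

Chemical composition will be established before populations are fitted, since molecules lacking phosphate could be mistaken for a closed conformer. The standard procedure will be replaced because this host lacks RF1. Under those conditions, near-cognate suppression can account for up to 90% of an abundant, apparently pure product.

Production will instead begin with a 1% inoculum of non-inducing starter in complete labelled medium. Cultures will remain unconcentrated and receive 1 mM IPTG at OD600 0.6–0.8. Expression will default to 37°C, subject to an isotope-free pilot that also covers 25 and 30°C.

The primary selection criterion will be f = S/(S + U), where S and U are shifted and unshifted Phos-tag intensities, identified against an unphosphorylated control. We anticipate f near 0.8–0.9, but supporting evidence is limited, so every batch will be measured and examined by mass spectrometry.

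Ion exchange will be attempted to remove residual unmodified protein. Any remaining contribution will be subtracted from the peak volumes before calculating ΔG = −RT ln(open/closed), with uncertainty in f carried into the model.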